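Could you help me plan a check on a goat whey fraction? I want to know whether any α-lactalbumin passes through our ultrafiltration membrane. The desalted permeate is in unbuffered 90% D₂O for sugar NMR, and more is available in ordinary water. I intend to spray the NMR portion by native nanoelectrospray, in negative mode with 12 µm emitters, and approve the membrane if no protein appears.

Use the portion in ordinary water. With wide emitters and no buffer, D₂O weakens or erases the negative-ion signals of many proteins, including moderately acidic ones, so a leaking membrane could pass your test. Positive mode is another suitable place to look.

If you need negative ions from the NMR portion, fit emitters of about 1 µm and run an H₂O aliquot with identical concentration, tips and settings. Fine tips help an isolated protein, but that benefit isn't established for mixtures such as permeate. Approve or reject the membrane on the H₂O spectrum.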